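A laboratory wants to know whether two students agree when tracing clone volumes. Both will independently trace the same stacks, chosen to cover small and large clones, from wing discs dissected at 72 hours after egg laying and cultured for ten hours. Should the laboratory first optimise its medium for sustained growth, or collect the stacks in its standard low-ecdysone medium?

Long culture of immature tissue invites caution, because growth can fade when the body no longer clears inhibitors. Young wing discs may slow for this reason, probably through adenosine. A growth study should therefore try adenosine deaminase, at about 8.3 ng/ml, before attributing a plateau to the disc itself.

To mislead, though, the slowing must enter the quantity being estimated. Here that quantity is the disagreement between two readings of one image. The discs may well slow down, but both students see exactly the same clone, and the range of sizes is ensured by selection.

The second course is the right one. Use the standard medium without added enzyme, keep each student blind to the other's outlines, and plot the difference between their volumes against the mean for each clone.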